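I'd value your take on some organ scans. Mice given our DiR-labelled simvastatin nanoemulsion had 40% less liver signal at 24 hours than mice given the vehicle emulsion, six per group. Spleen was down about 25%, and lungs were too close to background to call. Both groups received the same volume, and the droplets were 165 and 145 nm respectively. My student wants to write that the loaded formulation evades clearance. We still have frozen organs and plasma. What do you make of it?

I wouldn't write that yet. Lower liver and spleen signals could mean slower clearance, but my first suspicion is that the loaded group received less fluorescence, since equal volumes needn't contain equally bright or equally many droplets. A drug crowded into the same droplets can dim a dye even without spectral overlap. That depends on the pair, so simvastatin may well leave DiR alone, but it needs checking. The size difference is small, and larger droplets would usually clear faster.

I'd check these in order:

- Read both dosing emulsions diluted in plasma, then fully dissolved in a solvent such as isopropanol. A gap that survives dissolution means less DiR, while one that disappears suggests quenching. If none remains, fresh batches are a weaker substitute.
- Extract DiR from the plasma. Slower clearance predicts more in the loaded group after dose correction, although both may be near background by 24 hours.
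- Extract weighed liver and spleen samples, using standards spiked into untreated homogenate, and report percent injected dose per organ. This avoids the depth and quenching problems of imaging.

If correction removes the difference, it was dosing or labelling. Lower organ levels with higher plasma levels would support "reduced liver and spleen uptake". If plasma is uninformative, repeat with matched oil and dye doses, comparing brightness before injection and sampling blood at about 5 minutes and 1, 4 and 24 hours.

For now, your student can write that liver and spleen DiR fluorescence was lower at 24 hours, with confidence intervals, and that lung signal was unquantifiable.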